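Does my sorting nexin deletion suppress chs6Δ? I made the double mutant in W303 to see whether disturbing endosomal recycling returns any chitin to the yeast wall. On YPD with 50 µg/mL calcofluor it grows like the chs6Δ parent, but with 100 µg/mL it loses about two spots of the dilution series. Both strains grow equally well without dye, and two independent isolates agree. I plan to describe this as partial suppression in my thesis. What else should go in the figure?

Those plates don't yet show suppression. A trafficking mutant can be inhibited on YPD at 100 µg/mL with its chitin unchanged. Your negative at 50 µg/mL doesn't settle it either, because YPD can mask real but modest restoration. The plate you need is synthetic complete at neutral pH with about 50 µg/mL dye. Yeast are reported to build more chitin on it, so a weak effect may show without a harsher dose.

To make it, sterilize 900 mL containing 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar. Let it cool and add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, since calcofluor falls out of unbuffered synthetic medium. Fluorescent Brightener 28 goes in last. Leave it out of a parallel batch.

The approach has only narrow support, from YPH499, so tune it for W303. Alongside wild type and chs6Δ, test chs6Δ apl2Δ for strong suppression, chs6Δ apl6Δ for weak suppression, and chs6Δ apl1Δ for sensitivity unrelated to chitin gain. Use the least dye that tells the apl6Δ double from chs6Δ while the apl1Δ double still grows well.

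Next, spot your isolates in tenfold steps with that panel and photograph them after two and three days at 30°C. Reproducible inhibition beyond that of chs6Δ, seen only with dye, makes yours a candidate.

Given your high-dose result, measure chitin either way. Treat 35–50 mg of cells with 6% KOH (95°C, 90 minutes), wash the pellet, and digest it with chitinase (pH 6.0, 37°C, 18 hours). Develop the N-acetylglucosamine with borate and dimethylaminobenzaldehyde, and read at 570 nm against 0–2 mM standards. Concentration in mM times digest volume in µL, divided by mg of cells, gives nmol/mg. Scale to wild type and repeat independently.

Write "partial suppression" if chitin is consistently above the chs6Δ level, and otherwise report only dye sensitivity. To say that Chs3p itself reaches the surface, add a fractionation experiment.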